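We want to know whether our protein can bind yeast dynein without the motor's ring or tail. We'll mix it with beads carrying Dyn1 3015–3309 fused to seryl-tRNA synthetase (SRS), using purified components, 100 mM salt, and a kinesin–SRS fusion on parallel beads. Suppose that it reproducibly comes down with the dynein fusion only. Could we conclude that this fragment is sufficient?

Sticking to the scaffold or beads is the obvious objection, but your kinesin fusion covers both.

A subtler issue is that joining two coiled coils fixes their helix alignment, which can hold an attached domain in one state. Your fragment behaves as dynein's weak 89:82 register. It binds microtubules about ninefold less tightly than Dyn1 3097–3220 grafted onto SRS's own helices, and it can recruit less partner. For questions about the strong state, people need that graft, or 3019–3309 with a K3077C/A3250C disulfide kept free of reductant.

To mislead you, though, the effect needs a conclusion that rests on absent binding, on the amount bound, or on which state is recognised. Yours rests on specific binding being present. The register may well shrink your band, but whatever its alignment, the fragment contains neither ring nor tail.

So yes, run the pull-down as designed, and if it comes out that way, report that 3015–3309 is sufficient for binding.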